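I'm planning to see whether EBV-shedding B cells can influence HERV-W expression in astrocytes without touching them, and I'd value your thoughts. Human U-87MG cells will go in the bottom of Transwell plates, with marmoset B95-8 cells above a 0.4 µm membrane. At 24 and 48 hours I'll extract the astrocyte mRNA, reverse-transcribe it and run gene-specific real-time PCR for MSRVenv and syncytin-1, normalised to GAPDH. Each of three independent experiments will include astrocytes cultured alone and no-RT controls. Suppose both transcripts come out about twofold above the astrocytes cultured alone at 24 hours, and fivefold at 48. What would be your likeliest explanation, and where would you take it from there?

The signal can be traced from the upper chamber downwards. B95-8 cells stay above a 0.4 µm membrane, but EBV particles, shed proteins, cytokines and small vesicles can pass. Some could carry marmoset retroviral RNA. To be counted, that RNA would have to remain with the astrocytes after the medium is removed, survive extraction and match the primers. It would also have to reach four times the astrocytes' own signal by 48 hours, in both assays. This is unlikely, because little RNA transfers this way, New World monkeys lack the syncytin-1 locus, and their related elements are divergent.

At extraction, genomic DNA could accompany the mRNA and supply many HERV-W copies, but the no-RT controls would expose this. At normalisation, medium depletion by the extra cells could shift GAPDH. Explaining the result would require a fivefold fall, roughly 2.3 cycles at equal input, which is improbable and would be visible in the raw values.

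The likeliest explanation is therefore a real, contact-independent increase in both astrocyte transcripts, driven by diffusible material from the B95-8 cells. EBV particles or their gp350 envelope protein are the leading candidates, and need not infect the cells to act, although cytokines could contribute. The next step is to compare whole conditioned medium with its virus-depleted supernatant and resuspended pellet, adding a gp350-neutralising antibody and an EBV-negative B-cell control. Recombinant gp350 would test whether that protein suffices, and envelope staining would show whether protein follows the RNA.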